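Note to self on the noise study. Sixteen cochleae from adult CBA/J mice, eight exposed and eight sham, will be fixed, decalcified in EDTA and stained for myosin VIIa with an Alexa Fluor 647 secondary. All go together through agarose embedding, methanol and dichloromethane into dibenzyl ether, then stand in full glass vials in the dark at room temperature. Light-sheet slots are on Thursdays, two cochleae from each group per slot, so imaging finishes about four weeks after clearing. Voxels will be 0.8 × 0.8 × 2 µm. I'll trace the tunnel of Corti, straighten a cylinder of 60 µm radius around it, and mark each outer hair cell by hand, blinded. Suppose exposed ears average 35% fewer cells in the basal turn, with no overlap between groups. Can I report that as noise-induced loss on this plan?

We need to ask whether anything could make cells harder to find specifically in exposed ears. Four weeks in dibenzyl ether is the first suspect, because the solvent can form peroxides that damage fluorophores. But we have a dye that generally keeps well in it, in full vials in the dark, and every slot contains both groups. Any fading would be shared, so it would not readily separate exposed from sham.

Methanol and dichloromethane shrink tissue as well as dehydrating and delipidating it, and EDTA softens the bone that supports it. All sixteen cochleae go through processing together, though, and shrinkage moves cells closer without removing them. Could it make neighbours merge? Assuming a typical outer hair cell width of about 6 µm, somewhat less after clearing, we still have several pixels across each cell and two or three planes through it. That is adequate for marking an orderly array by hand.

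The cylinder deserves more thought, because noise can distort the tunnel we use as its centre. Mouse basal outer hair cells typically lie within a few tens of micrometres of the tunnel, and shrinkage brings them nearer, so 60 µm should contain all three rows. Displacing a third of them beyond it would take gross disruption, which we would see while tracing. Could surviving cells simply have lost myosin VIIa? It is a robust marker even in damaged hair cells, so that is a weak explanation for a deficit this large. Age-related loss is slight in CBA/J mice until late life and is represented in the shams, while blinding protects the counting.

So yes, with complete separation between groups, we can confidently report about 35% noise-induced outer hair cell loss in the basal turn relative to sham, and the plan can run as written.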